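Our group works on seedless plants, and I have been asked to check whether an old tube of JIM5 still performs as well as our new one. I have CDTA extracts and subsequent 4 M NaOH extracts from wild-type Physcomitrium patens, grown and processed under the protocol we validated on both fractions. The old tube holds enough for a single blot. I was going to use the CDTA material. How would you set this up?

Most people would reach for the CDTA extract first, and here you should too. That habit misleads in spikemosses, whose pectin is released mainly by NaOH and remains detectable there with JIM5. Your plant, however, is a true moss that yields pectin more readily to CDTA, and you are using a procedure already validated for it. Spot identical dilution series of the CDTA extract on two membranes, with solvent blanks. Probe one with each tube at the same antibody dilution, develop them together and compare the unsaturated spots.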